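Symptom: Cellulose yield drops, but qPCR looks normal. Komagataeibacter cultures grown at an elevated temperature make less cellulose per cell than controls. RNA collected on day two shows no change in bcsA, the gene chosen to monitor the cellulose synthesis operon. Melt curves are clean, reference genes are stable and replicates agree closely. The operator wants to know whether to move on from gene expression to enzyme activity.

**Possible cause:** Other bcs transcripts may have changed. Members of one operon can fall, rise or stay level under the same stress, so this null applies only to bcsA on day two.

**Remedy:** Test every remaining gene in the operon using the stored cDNA. Then follow warm and control cultures daily, plotting each gene's fold change separately beside cellulose per cell. Note which genes track the loss, allowing for a lag. Set transcript changes aside only when every gene's confidence interval excludes a meaningful shift. How often this explains such mismatches is unknown.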